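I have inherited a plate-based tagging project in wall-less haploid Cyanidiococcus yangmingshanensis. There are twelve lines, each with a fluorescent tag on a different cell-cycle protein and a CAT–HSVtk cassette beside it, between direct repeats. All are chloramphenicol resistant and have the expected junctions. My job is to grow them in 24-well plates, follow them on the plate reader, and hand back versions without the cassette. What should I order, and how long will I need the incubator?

The natural first move is ganciclovir, since it is the usual HSVtk drug and works in Galdieria. But it barely slows CAT–HSVtk Cyanidiococcus. My wells would fill with parental cells, and I could mistake rising optical density for excision.

I will order 5-fluoro-2′-deoxyuridine (5-FdU) instead and use 10 µg/mL in MA without chloramphenicol. HSVtk turns it into 5-FdUMP, which blocks thymidylate synthase, so cells that lose the cassette by recombination escape.

That dose rests on one haploid background, so my first plate gets wild type and a tagged line at 0, 5, 10 and 20 µg/mL. On day 7, I want most tagged cells dead and wild type alive. If I only see slower growth at every dose, I will try another HSVtk substrate.

I must keep the wells that look dead, because recombinants should appear around day 21. That means booking at least three weeks and limiting evaporation. Then I will isolate clones, run flanking and cassette-specific PCRs, and confirm chloramphenicol sensitivity, since HSVtk mutants could survive too.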